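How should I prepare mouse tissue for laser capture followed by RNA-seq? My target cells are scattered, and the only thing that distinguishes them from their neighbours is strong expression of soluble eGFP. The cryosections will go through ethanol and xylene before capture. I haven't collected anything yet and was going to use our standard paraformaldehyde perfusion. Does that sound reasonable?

Fixing is the customary way to keep a reporter visible, but you generally pay with less RNA, of poorer quality. Simply freezing fresh tissue tends to give a feeble signal.

There is a workable middle course. In unfixed brain treated with sucrose, bright cortical CX3CR1-eGFP microglia can still be singled out after ethanol and xylene. The sections have an RNA integrity number (RIN) over 8, even with a night's soaking.

Keep everything RNase-free. Perfuse with 20 ml of PBS followed by 20 ml of 20% sucrose in PBS, refrigerate the tissue overnight in 30% sucrose, and freeze it in isopentane at −40 °C. Cut at 8 µm. Transfer slides straight from −80 °C into 70% ethanol, then 95%, 100% and 100%, for a minute apiece. Give them two five-minute xylene baths and at least an hour under vacuum.

A different line or tissue may behave differently, so start with one animal. Count recognisable cells at 20× after drying and measure section RIN. Consider light fixation only if you can't find the cells. If they are clear and RIN is around 8 or above, collect the rest unfixed.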